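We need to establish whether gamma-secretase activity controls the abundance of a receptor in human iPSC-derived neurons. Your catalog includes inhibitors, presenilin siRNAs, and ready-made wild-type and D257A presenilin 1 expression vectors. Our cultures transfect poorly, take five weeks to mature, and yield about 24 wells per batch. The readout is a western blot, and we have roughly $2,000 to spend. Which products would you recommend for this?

I'd buy the inhibitors and skip the siRNAs and vectors. Poor transfection would leave most cells in your blot unaffected, presenilin 2 can compensate for presenilin 1 knockdown, and D257A must displace endogenous presenilin to work.

Choose DAPT and a chemically distinct inhibitor such as L-685,458. For one batch, run four wells each of vehicle, 1 µM DAPT and 10 µM DAPT, plus four of 2 µM L-685,458, for 24 hours. Use the remaining eight for vehicle and 10 µM DAPT at 72 hours, in case turnover is slow. Keep DMSO at 0.1% throughout, dose with a half medium change, and repeat across three independent differentiations.

The compounds should cost a few hundred dollars. Spend the rest on blotting supplies and antibodies against your receptor's cytoplasmic tail and the APP C-terminus. Accumulating APP C-terminal fragments confirm inhibition in the same lysate. Use a gradient gel and 0.2 µm membrane to retain small fragments, and normalize to total protein.

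Image the whole lane, because gamma-secretase usually cuts after ectodomain shedding, so a direct substrate often accumulates as a stub while the full-length band stays unchanged. If full-length receptor changes with both drugs, check its mRNA and a neuronal marker, since Notch inhibition can differentiate residual progenitors. For later genetic confirmation, use lentiviral knockdown of nicastrin.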